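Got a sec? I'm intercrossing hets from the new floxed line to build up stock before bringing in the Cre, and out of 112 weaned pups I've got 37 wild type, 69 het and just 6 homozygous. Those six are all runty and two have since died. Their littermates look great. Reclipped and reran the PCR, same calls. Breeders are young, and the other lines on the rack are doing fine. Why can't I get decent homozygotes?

Your floxed allele is most likely a severe hypomorph or a null, disrupting the gene even without Cre. You'd expect about 35 homozygotes alongside those littermates, so six runts points to recessive lethality.

The usual culprit is a retained neo cassette or, in a EUCOMM/KOMP line, a tm1a allele that still carries its gene trap. Check the exact allele designation and PCR for neo and lacZ. If an FRT-flanked cassette is there, cross to a Flp deleter, confirm excision, breed out the Flp and intercross again. Allow about six months, and sequence the insertion junctions first, because removing the cassette won't necessarily repair a damaged splice site.

If there is no cassette, sequence across both loxP sites and the floxed exon. A loxP may have hit a splice site or regulatory element, or targeting may have left a deletion or duplication. Any of these usually means getting another allele. Comparing transcript and protein in a surviving homozygote and a wild-type littermate is a quick way to confirm the gene is affected, so save tissue from any you cull. If the protein is scarce at rest, induce it first, or both lanes may be blank.

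If sequence and expression are normal, suspect a linked recessive mutation, and backcross or try an independent founder.

Meanwhile, stop intercrossing, maintain the line as het by wild type, and have your vet look at the survivors. Hold off on the Cre cross, because your floxed controls would already be mutants.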